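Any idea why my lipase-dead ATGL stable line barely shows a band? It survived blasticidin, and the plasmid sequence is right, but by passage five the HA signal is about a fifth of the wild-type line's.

My best bet is that low expressers have taken over. Blasticidin survival only shows that the resistance gene works, especially if it has its own promoter. The line may have started low or become silenced, and inactive ATGL can act as a dominant negative, which could disadvantage high expressers.

You could also be losing the protein during lysis. Inactive ATGL tends to accumulate on lipid droplets, which get discarded with the floating fat when you clear a mild lysate. Faster degradation is less likely if this is S47A, which generally expresses well.

Start by lysing both lines directly in 2% SDS sample buffer and blotting without clearing, including an early passage if you have one. Alongside, stain for HA and droplets using formaldehyde, saponin and BODIPY. If the band recovers, just change your lysis. A few bright cells among many negatives point to drift or silencing. If staining is uniformly weak, run transgene qPCR. Low RNA suggests copy number or silencing, while normal RNA suggests turnover, which you can check with 10 µM MG132 for four to six hours.

For drift or low RNA, rederive both lines with resistance linked through an IRES, and freeze early. If expression fades again or the protein is unstable, use doxycycline-inducible lines and titrate them to matching levels.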